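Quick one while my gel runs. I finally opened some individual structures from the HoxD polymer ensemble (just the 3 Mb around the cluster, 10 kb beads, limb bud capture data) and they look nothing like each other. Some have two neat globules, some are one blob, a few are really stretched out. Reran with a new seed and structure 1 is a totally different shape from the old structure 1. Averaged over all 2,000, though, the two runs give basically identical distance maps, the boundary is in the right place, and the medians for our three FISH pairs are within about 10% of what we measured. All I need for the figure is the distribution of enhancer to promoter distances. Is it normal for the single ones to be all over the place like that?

Yes, that's completely normal. Capture data average over many cells, and the ensemble reproduces that average with a wide range of shapes. Chromatin tracing shows the same variety in real cells, including paired globules, single blobs and stretched fibres. Structure 1 is just a random draw, so it should change with the seed. Your averages reproduce, the boundary is right and the FISH medians agree well, so go ahead with the figure.

Calculate the distance between the enhancer and promoter beads in every structure, keeping the stretched ones, since they belong to the distribution. Overlay the two runs, and if the curves agree, pool them. A violin or histogram with the median and interquartile range works well, while cumulative curves are clearer for comparing several enhancers. A control pair at the same genomic separation, ideally across the boundary, gives readers a useful reference.

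If you quote a fraction in contact, state the cutoff and check that the conclusion holds at nearby values, as distances around one bead diameter are at the model's resolution limit. Avoid P values that treat structures as biological replicates, since you can shrink those just by simulating more.

In the legend, call these model predicted distances, because matching the FISH medians supports the centre of the distribution more than its tails.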